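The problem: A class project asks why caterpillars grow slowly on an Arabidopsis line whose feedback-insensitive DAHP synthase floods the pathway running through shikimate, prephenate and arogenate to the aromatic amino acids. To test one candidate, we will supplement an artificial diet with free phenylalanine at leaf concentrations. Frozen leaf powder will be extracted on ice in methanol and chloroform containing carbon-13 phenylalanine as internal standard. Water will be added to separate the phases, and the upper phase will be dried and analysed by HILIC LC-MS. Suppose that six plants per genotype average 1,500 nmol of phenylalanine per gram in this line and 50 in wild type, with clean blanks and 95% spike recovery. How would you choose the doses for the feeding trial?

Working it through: Taking the numbers at face value, and assuming fresh weight, you would add about 0.25 mg of phenylalanine per gram of diet to mimic the line and 0.008 mg for wild type. Before weighing that out, let's see whether anything else could give a reading of 1,500.

Contamination doesn't fit the clean blanks. Losses and ion suppression are corrected by the labelled standard, and protein breakdown in cold solvent is unlikely to create a thirtyfold difference between genotypes.

But this line floods the whole pathway, so intermediates may pile up too. I know from its chemistry that arogenate readily loses carbon dioxide and water in acid, becoming phenylalanine. Prephenate does the equivalent but gives phenylpyruvate, which has a different mass. Arogenate is therefore the one that matters, and its accumulation is plausible because phenylalanine normally inhibits the enzyme that consumes it.

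Would your method convert it? You add no acid during extraction, and the ice helps. However, the extract is unbuffered, contains the leaf's organic acids and is concentrated to dryness, and HILIC sample solvents are often acidic. Any phenylalanine formed before injection would have exactly the right mass and retention time. The spike would still recover at 95%, the blanks would stay clean, and all six plants would agree. Nothing you have measured separates phenylalanine in the leaf from phenylalanine made in the tube.

I expect some of the increase is real, but conversion is a serious enough risk that I wouldn't trust its size. An inflated dose could slow the caterpillars and implicate the wrong compound.

So first split some powder from each genotype. Keep one portion cold and mildly alkaline through extraction and injection, without drying, and deliberately acidify a portion of that extract for comparison. A rise with acid would reveal the hidden precursor. Then set the doses from the alkaline values, using unsupplemented diet, the wild-type level, and half, once and twice the line's level. If that measurement still says 1,500, your original 0.25 mg per gram stands as the central dose.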